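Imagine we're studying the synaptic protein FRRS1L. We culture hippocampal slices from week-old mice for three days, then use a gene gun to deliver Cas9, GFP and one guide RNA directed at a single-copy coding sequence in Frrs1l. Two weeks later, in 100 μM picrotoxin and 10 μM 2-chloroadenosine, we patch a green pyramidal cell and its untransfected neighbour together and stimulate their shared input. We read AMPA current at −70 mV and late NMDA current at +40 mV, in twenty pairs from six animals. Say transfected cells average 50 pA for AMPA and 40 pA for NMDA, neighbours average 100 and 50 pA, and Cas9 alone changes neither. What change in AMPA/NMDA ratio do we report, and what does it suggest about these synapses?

I'll follow the perturbation from the gold particle to the current. A green cell receives Cas9 and guide, and its two Frrs1l alleles can be cut and repaired. Many repairs shift the reading frame, but some preserve function, and existing protein has to decay. Two weeks should allow substantial turnover, though a few green cells may retain FRRS1L. Those cells would dilute the deficit rather than create it, so the average may understate complete loss.

Could the guide also cut elsewhere? Cas9 alone does not test that. To explain this result, however, an unintended site would have to be disrupted efficiently in many independently edited neurons and lie in a gene that preferentially supports AMPA transmission. With a single-copy target, that is much less likely than the intended effect. Rescue with guide-resistant FRRS1L would confirm the attribution.

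Now I follow the signal. Glutamate comes from shared, overwhelmingly untransfected axons. The 2-chloroadenosine reduces release onto both cells, and picrotoxin removes GABA-A currents. At −70 mV, magnesium blocks most NMDA current, while late in the response at +40 mV, the AMPA current has largely decayed. Some signal is lost along the dendrites, but similarly in both cells. For leftover AMPA current to explain the 10 pA fall in the late reading, it would need to contribute about 20 of the control's 50 pA, which is implausible that late.

I would report an AMPA/NMDA ratio falling from 2.0 to 1.25, a 37.5% decrease based on the group means, with AMPA current down 50% and NMDA current down 20%. This suggests a cell-autonomous, preferential weakening of postsynaptic AMPA transmission, consistent with FRRS1L maintaining functional synaptic AMPA receptors. The smaller NMDA decline, if it holds across pairs, could reflect some synapse loss. The ratio alone does not distinguish fewer AMPA receptors per synapse from more silent synapses.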